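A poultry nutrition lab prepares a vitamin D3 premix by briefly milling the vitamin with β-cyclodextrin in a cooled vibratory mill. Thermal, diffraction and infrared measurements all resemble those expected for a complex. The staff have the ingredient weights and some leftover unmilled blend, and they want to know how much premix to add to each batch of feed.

Vitamin delivered equals premix mass × recipe fraction × fraction retained intact. Weighing by recipe sets the last term to one, yet collisions can heat and degrade sensitive compounds despite cooling. The three measurements cannot establish that term, since decomposition also erases crystal signals and shifts bands.

The last two terms multiply to give actual loading, so measure it by HPLC on replicate extracts, checking extraction with the leftover blend. Then premix mass = required vitamin ÷ actual loading. Retention cannot be predicted from other compounds. If it proves poor, test spray-drying or freeze-drying.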